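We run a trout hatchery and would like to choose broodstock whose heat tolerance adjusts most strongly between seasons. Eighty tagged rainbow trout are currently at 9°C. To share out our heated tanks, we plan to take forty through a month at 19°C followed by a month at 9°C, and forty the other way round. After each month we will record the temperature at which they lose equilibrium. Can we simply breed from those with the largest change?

Take every candidate's 9°C measurement before it sees 19°C, then allow about four weeks warm. If heated space is short, stagger batches and compare within them.

Tolerance gained through warm acclimation and testing can outlast a month of cold. In killifish the remainder is around 1°C, while prior cold has no obvious influence on warm scores. If trout behave similarly, your warm starters would show smaller changes, and you would be selecting partly on tank allocation. A degree can be large beside real differences among individuals, and equal group sizes do not remove it.

Keep some trout at constant temperature and test them on both dates to detect drift or retesting effects. If both sequences are unavoidable, extend the return to 9°C to six to eight weeks. Estimate the gap between sequences at each temperature, with confidence intervals, and select on warm minus cold within each sequence.

This advice is extrapolated from one species. Check it by testing different spare trout, with matching warm histories, at intervals after cooling until scores level off.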